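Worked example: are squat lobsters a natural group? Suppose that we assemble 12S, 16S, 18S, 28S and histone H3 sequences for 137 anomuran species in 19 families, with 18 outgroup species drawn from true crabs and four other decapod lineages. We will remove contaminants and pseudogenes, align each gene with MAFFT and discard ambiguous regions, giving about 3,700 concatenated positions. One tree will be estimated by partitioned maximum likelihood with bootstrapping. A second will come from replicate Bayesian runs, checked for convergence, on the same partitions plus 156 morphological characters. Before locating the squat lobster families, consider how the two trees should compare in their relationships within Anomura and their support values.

The two trees should agree on most relationships within Anomura, with Bayesian posterior probabilities generally higher than the corresponding bootstrap values. Disagreements should fall mainly on short, deep branches with weak bootstrap support.

Agreement is expected because both analyses fit similar models to the same 3,700 positions. The 156 morphological characters can strengthen or tip poorly resolved nodes, but will seldom overturn strong molecular signal. Support differs because bootstrapping measures stability when sites are resampled, whereas a posterior gives a clade's probability under the model and tends to be less conservative.

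Could the outgroups distort the comparison by drawing divergent anomurans towards the root? That is chiefly a risk with a few distant outgroups on long branches. Here, 18 species from five lineages break up those branches and include the true crabs, the sister group of Anomura. Both analyses also share them, so outgroup choice is unlikely to set the trees apart.

We can therefore locate the squat lobster families on both trees and use the shared, well-supported nodes to judge whether they form one clade.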